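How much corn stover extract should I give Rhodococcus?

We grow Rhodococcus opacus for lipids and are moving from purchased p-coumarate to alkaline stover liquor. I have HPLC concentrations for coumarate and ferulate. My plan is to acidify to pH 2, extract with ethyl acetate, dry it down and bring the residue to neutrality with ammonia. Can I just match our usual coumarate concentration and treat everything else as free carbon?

Matching coumarate ignores the base needed for everything else. Each extracted acid brings its own counterions. With poplar liquor, your workup can require roughly four ammonium ions per p-hydroxybenzoate, enough for inhibition to outweigh the free carbon.

The remedy there is to extract twice near pH 5.5 with equal volumes of ethyl acetate, presumably leaving stronger acids behind. You then back-extract with many small portions of plain water, concentrate the water and neutralize with ammonium hydroxide.

Try that in tubes first, because coumarate and ferulate partition differently and may be reluctant to leave the solvent. Assay both phases at each transfer.

Judge the product by R, the moles of ammonium divided by the moles of usable aromatic acid. A clean feed gives about 1, so repurify or dilute if yours is much higher. Multiply R by your intended substrate concentration and add the net ammonium from pH control. Keep that below your strain's limit, found by adding ammonium salt to pure-substrate cultures, and feed in small doses.

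Evidence is sparse even for poplar, and organic inhibitors may contribute. A pure control at matching ammonium will help you tell.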